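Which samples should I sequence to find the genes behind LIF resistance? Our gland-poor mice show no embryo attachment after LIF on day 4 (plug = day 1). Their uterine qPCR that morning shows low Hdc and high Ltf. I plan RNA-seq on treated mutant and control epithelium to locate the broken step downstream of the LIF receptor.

Establish that they are resistant first. Those markers suggest slow progesterone priming, so you could be sequencing a uterus that simply is not ready yet. Compare Ihh, Hdc, Fst and Ltf in day 5 mutants with day 4 controls. If they have caught up, give 50 µg LIF intraperitoneally on day 5 and score day 6 attachment against vehicle-treated mutants. If that works, match sequencing samples by receptive state. Should decidualization remain poor, test longer priming through progesterone-maintained diapause. The one-day lag comes from a single line, so measure yours.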